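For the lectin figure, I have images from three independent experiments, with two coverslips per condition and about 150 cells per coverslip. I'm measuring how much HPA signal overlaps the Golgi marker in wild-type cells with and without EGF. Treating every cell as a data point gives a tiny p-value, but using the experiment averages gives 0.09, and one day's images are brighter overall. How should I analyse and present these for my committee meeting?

Use the experiment averages, with n = 3, and present the result as preliminary. Cells on a coverslip aren't independent replicates, so the tiny p-value overstates your evidence.

1. Check the bright day for saturation and changed settings. Keep it unless there's a technical fault that invalidates the measurement.

2. Subtract background and measure the fraction of each cell's HPA signal inside a Golgi mask drawn from the marker alone. Use one automatic thresholding method throughout, since a fixed cutoff is sensitive to brightness.

3. Average cells within each coverslip, then average the two coverslips.

4. Run a t-test paired by experiment, which accounts for daily shifts. If your 0.09 was already paired, it stands.

5. Make a SuperPlot, with faint individual cells coloured by experiment and large experiment means joined across conditions. Report the mean difference, 95% confidence interval and exact p-value, beside identically scaled images from one day.

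If all three pairs agree, tell the committee that overlap shifted in the same direction each time, but the size of the effect remains uncertain. Then propose a fixed number of further experiments based on the variability you've seen, as extra days will help far more than extra cells.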